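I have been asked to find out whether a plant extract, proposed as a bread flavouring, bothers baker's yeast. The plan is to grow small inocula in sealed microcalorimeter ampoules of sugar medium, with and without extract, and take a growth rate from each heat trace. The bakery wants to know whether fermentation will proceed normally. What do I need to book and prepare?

I need enough instrument time for heat flow to return near baseline. An early growth rate could look normal while later metabolism suffers. Uranyl does exactly that to one *Lactococcus lactis* strain. I don't know whether this extract does it to yeast, so I'll check.

From one inoculum, I'll prepare triplicates of the vehicle control and two doses spanning the bakery's range. Cell-free extract blanks get subtracted. Then I'll integrate each trace and overlay heat flow against cumulative heat, which tracks biomass formed. The initial slope gives me the early rate, but my main job is comparing the height and position of every later peak with the control. I'll keep the time plots too, since only they show lag.

If the curves coincide or differ by one constant factor in heat flow, rate and lag will do for these doses in this medium. If later peaks change beyond replicate scatter and more than the initial slope predicts, I'll have detected an effect without explaining it, and I'll report each phase.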